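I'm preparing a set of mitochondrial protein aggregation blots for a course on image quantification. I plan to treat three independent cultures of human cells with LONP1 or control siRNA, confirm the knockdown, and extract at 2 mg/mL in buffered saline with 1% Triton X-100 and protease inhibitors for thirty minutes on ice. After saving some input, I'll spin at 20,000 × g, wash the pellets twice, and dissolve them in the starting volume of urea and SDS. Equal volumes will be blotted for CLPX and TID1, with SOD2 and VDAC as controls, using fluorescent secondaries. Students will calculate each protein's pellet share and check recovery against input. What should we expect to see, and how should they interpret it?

You will probably see CLPX and TID1 shift toward the pellet after LONP1 knockdown, since LONP1 helps keep matrix proteins soluble and removes damaged ones. I am more confident of the direction than the size, which depends on the depth and duration of depletion. SOD2 should stay largely soluble. VDAC should be substantially extracted, although some may pellet in both conditions.

Knockdown cells may also contain more of either target, so a darker pellet band alone could mislead. Calculating each protein's share of its own total handles that. Unequal extraction is another possibility, but fixing the protein concentration gives both conditions the same detergent-to-protein ratio, and SOD2 and VDAC would reveal intact mitochondria or undissolved membranes. Nuclei and cytoskeleton will pellet too, but the washes should remove most trapped soluble protein, with SOD2 again showing any carryover.

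The pellet differs from the input in buffer and protein load, which could affect dissolution or transfer. Your recovery check should expose a serious discrepancy, as well as losses during washing. Because you restore the starting volume, equal volumes represent equal amounts of original extract, and students need no concentration factor.

Go ahead as planned. Have students divide the background-subtracted pellet signal by pellet plus supernatant, compare that sum with input, and plot the paired knockdown and control shares for each of the three cultures. TID1 may appear as two isoforms, which they can measure together. A reproducible rise for CLPX and TID1, with steady controls and recovery near 100%, indicates selective loss of detergent solubility consistent with aggregation. If SOD2 and VDAC rise too, incomplete extraction or broader mitochondrial damage becomes plausible, and if recovery is poor, that sample's share should not be trusted.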